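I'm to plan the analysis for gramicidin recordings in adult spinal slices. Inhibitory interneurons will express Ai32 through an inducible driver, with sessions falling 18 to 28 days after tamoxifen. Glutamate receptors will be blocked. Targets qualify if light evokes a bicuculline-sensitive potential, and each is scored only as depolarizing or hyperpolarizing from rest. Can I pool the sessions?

The sessions differ in how long the stimulating protein has had to appear, which could make early stimulation weaker. In one line, induced Ai32 needs about three weeks to fire neurons, probably because opsin collects gradually. My earlier sessions may well recruit fewer interneurons, lowering both response amplitude and the apparent connection rate.

But I'm reporting neither. The direction of a GABA-A response depends on the target's resting potential and the receptor's reversal potential. A missed presynaptic spike can shrink or remove that response, but can't invert it, and silent targets aren't scored.

I'll pool across the whole window and estimate the fraction of responding cells that depolarize, with cells nested within mice as usual.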